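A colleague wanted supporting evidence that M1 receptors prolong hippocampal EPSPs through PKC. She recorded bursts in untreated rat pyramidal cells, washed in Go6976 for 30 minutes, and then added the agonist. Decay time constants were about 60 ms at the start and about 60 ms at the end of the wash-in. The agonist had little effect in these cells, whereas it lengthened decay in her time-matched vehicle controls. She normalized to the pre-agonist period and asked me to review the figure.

Her analysis is sound. Normalized decay misleads when an inhibitor has already lengthened the EPSP and left the agonist little room, as CK2 inhibitors such as TBB can do independently of SK channels. That effect is not reported consistently across labs, so anyone using this readout should check their own raw baselines. Hers were the same before and after Go6976, so normalization hides no shift. She should compare the agonist responses between groups, give a confidence interval, and present the figure as supporting evidence for PKC involvement.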